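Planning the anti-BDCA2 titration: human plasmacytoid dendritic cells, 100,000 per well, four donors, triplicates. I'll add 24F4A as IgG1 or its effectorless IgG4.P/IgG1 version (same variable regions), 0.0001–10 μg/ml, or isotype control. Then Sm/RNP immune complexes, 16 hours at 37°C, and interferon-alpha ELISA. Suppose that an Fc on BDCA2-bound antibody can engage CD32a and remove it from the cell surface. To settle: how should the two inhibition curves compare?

Let's draw two routes to inhibition. Both antibodies bind BDCA2 and trigger the signal that suppresses interferon. The IgG1 can also remove CD32a, which our Sm/RNP complexes need to enter the cell and reach TLR7. So with this stimulus, we have one brake for the effectorless antibody and two for the IgG1.

Could swapping the Fc also weaken BDCA2 triggering? We have identical variable regions, both antibodies are bivalent, and the IgG4 hinge is stabilised against arm exchange. Hinge geometry or Fc-assisted clustering could contribute a little, but direct BDCA2 engagement should be largely preserved, so a large shift from that source is unlikely. We can check with CpG-A, which doesn't need CD32a and should give nearly overlapping curves.

Could free IgG1 simply compete with the complexes? CD32a binds monomeric IgG weakly, and our top dose is only about 70 nM, so we expect little competition and a flat isotype curve.

We should therefore see both antibodies inhibit dose-dependently, with the IgG1 curve shifted to the left, giving a lower IC50. It should also suppress more completely if BDCA2 signalling alone leaves residual interferon. The size of the gap may vary among donors.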